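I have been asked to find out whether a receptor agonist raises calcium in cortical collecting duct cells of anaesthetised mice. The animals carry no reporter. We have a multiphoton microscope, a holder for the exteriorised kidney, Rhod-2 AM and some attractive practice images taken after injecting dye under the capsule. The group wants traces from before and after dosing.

A rushed experiment could report "no response" from cells that never contained dye. Subcapsular injection lights up proximal tubules but barely labels collecting ducts, even with sulfinpyrazone to block export. Poor access is the likely cause, though unproven.

So I need micropuncture. I will dilute the DMSO stock to about 100–200 µM in saline, find distal segments by their late filling with intravenous green tracer, and infuse slowly into a tubule or the neighbouring interstitium at several sites. After 30 minutes, I want continuing flow and duct cytoplasm clearly brighter than in uninjected tissue. The evidence for this route is qualitative, so that check will guide my pilot.

I could also get a false positive, because loaded cells can peak spontaneously at around three times resting fluorescence. I will record equal baseline and treatment windows at 1 Hz, calculate background-subtracted F/F₀ with F₀ between peaks, and compare changes in mean signal and peak frequency against vehicle, counting mice as replicates. I will also track luminal diameter for flow changes and finish with local ATP before calling anything unresponsive.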